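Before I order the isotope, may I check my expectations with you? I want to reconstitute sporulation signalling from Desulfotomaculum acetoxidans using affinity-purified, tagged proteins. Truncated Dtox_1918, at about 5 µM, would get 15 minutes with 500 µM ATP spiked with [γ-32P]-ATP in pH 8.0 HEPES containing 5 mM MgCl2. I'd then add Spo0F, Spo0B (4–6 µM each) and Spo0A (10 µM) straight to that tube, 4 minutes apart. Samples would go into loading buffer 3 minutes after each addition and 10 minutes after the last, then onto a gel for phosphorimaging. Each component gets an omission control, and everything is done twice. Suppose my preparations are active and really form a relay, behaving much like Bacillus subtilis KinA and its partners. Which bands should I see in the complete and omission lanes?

I picture the kinase sitting in a hundredfold excess of ATP, with magnesium, for 15 minutes. It might not be fully labelled by then, but a visible band needs only partial occupancy. Could it run out of label during the additions? The ATP is never removed, so it keeps reloading throughout the remaining 18 minutes. Exhausting the supply would take about a hundred turnovers per kinase, which is unlikely for a KinA-like enzyme over this period. Transfer between cognate partners takes seconds to a minute or so, comfortably within the sampling intervals.

Continuous reloading also gives a slow bypass time to show, since KinA can phosphorylate Spo0A directly. That route is much less efficient than the relay, so I would expect a faint background at most. Once in loading buffer, the phosphates are no longer replenished and the aspartyl phosphates are heat-labile, so I would leave samples unboiled and run them promptly.

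In the complete reaction, I expect labelled Dtox_1918 first, then Spo0F, then Spo0B, and finally Spo0A, which should be strong by the last sample. Upstream bands may fade as phosphate moves onward. Without kinase, nothing should label. Without Spo0F, I expect only the kinase band, with Spo0B unlabelled. Without Spo0B, I expect kinase and Spo0F. In both of those lanes, Spo0A should be blank or much fainter than in the complete reaction. Without Spo0A, kinase, Spo0F and Spo0B should remain labelled. The timing is suitable, so I would order the isotope.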